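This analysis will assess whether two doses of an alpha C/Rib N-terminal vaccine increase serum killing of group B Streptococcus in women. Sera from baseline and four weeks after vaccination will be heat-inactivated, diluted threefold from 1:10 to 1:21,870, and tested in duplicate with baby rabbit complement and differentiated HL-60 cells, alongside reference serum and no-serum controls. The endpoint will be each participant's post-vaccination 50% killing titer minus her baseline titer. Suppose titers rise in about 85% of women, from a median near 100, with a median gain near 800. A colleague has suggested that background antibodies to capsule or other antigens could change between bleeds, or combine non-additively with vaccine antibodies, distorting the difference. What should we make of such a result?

Let's follow the antibody from blood to colony count. Heating removes each woman's complement activity while largely preserving her IgG. We supply the same rabbit complement and HL-60 cells to both bleeds, so differences in killing mainly reflect what her antibodies deposit on the bacteria. Titers near 100 and 900 both sit comfortably within our dilution range.

Capsular and other background antibodies travel along too, and contribute to both titers. Could they rise between bleeds? New colonisation could boost a few women, but to explain this result it would have to boost most of them severalfold, against the test strain, within a few months. That is implausible.

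Could the antibodies combine non-additively? Yes, so subtraction may not isolate the vaccine antibodies' independent contribution exactly. But at a dilution near 1:900, the background is about ninefold below its own 50% killing level. Any synergy that remains still depends on the new antibodies and is a real gain in killing.

We should read this as a vaccine-induced increase in opsonophagocytic killing of the tested strain in most women, roughly ninefold, or two dilution steps, for a typical participant. The colleague's concerns do not overturn that, although the titers alone do not establish clinical protection.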